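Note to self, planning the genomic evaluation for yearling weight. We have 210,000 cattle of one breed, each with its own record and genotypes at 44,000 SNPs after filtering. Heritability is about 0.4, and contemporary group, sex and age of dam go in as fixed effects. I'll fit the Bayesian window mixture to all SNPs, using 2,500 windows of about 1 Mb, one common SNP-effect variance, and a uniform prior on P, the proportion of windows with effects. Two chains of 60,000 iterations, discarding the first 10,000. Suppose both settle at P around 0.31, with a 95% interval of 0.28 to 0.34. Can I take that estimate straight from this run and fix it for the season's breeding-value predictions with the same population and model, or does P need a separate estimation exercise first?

The first concern is whether the data can distinguish many windows with small effects from fewer with larger ones, since both can give the same genetic variance. In a small dataset, P and the SNP-effect variance trade off and the prior decides much of the answer. Here, 210,000 recorded animals at a heritability of 0.4 supply substantial information about 2,500 windows, and a uniform prior has contracted to a narrow interval far from either boundary. That is not how an unidentified parameter behaves.

Sticky chains could also produce a narrow interval. However, even if every window's status were known, the 95% uncertainty in P would be about 0.018 either side, from the binomial variance of 0.31 × 0.69 / 2,500. The reported 0.03 is wider, as it should be when membership is uncertain, and two chains agree after 50,000 retained iterations each. Neither observation suggests a mixing failure.

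Next is what else can make a window appear active. Linkage disequilibrium in cattle can extend across 1 Mb boundaries, so one causal variant may recruit several windows. A single effect variance can also spread a large effect over its neighbors while leaving tiny effects undetected. Thus 0.31 need not mean that 775 windows contain causal variants. That would matter for a claim about genetic architecture, or a transfer to another breed or panel, but these predictions use the same population, markers and model, so the same linkage patterns apply. Management differences could mimic marker effects too, but contemporary group is fitted, and a separate estimation on these records would share any remaining confounding.

Finally, estimating P and predicting from the same records is ordinary empirical Bayes, much like using REML variance components in BLUP. One parameter estimated from this much data leaves little room for overfitting. Fixing it discards some uncertainty, but movement between 0.28 and 0.34 should barely alter breeding values summed over the genome, particularly as the effect variance compensates.

With high confidence, P can be fixed at 0.31 straight from this run for the season's predictions. No separate estimation exercise is needed.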